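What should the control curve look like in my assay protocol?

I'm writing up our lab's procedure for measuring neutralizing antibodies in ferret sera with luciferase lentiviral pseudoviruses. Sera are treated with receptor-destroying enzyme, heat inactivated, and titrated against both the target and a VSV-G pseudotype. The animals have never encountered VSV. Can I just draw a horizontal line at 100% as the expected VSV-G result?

Best answer: Don't draw it yet. Ferret serum can neutralize VSV-G nonspecifically despite both treatments, so infectivity may dip in concentrated serum and recover with dilution. Start with RdPro, a modified envelope from the feline endogenous retrovirus RD114. The evidence is thin, so first titrate several immune and pre-immune sera against both controls, including your most concentrated dilution. Divide each background-subtracted signal by that virus's background-subtracted no-serum signal. Keep a control that stays near 100% without a trend, then draw your figure. Repeat for each species; either envelope is reasonable for mice.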